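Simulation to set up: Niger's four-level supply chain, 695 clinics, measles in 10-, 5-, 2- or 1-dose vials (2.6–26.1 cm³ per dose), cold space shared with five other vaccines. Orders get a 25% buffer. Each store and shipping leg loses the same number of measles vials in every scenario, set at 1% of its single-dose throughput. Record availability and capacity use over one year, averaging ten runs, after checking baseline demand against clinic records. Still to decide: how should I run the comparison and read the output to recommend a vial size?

I want the scenarios to differ only in vial size and its real consequences, so I first check whether the shared loss rule cancels. A small, equal percentage loss would hardly affect the ranking. But this rule fixes the number of vials, and each vial holds a different number of doses. Where 10,000 single-dose vials pass through, 100 vials disappear in every scenario, which means 100, 200, 500 or 1,000 doses as vial size increases.

That is 1%, 2%, 5% or 10% of the reference dose throughput at every step. With four storage levels and three shipping legs, I get cumulative losses of roughly 7%, 14%, 35% and 70% of that throughput. Extra ordering to cover open-vial waste would make these smaller shares of the actual flow, but the tenfold penalty in doses remains. Large vials would exhaust the 25% buffer or trigger replacement orders that crowd out other vaccines. That could readily change the ranking, and neither checking demand nor averaging ten runs would reveal it.

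I also need the real disadvantage of large vials represented, because reconstituted measles vaccine must be discarded within six hours or at the session's end. A session with three children wastes 70% of a 10-dose vial, so realistic session sizes matter. Against that, single-dose vials occupy ten times the space per dose.

I would not recommend a size from the model as specified, because it artificially favours small vials. I would first make losses the same fraction of each scenario's own vial throughput, say 1% per step, and test 0–2% as well. Then I would run identical demand sequences across sizes, include open-vial waste in ordering, and compare availability for all six vaccines, peak storage and transport use at each level, and cost per dose administered. I would choose the size that best sustains overall availability across those loss rates. If cold space is tight, that will probably be the 10- or 5-dose vial, but the corrected runs must decide.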